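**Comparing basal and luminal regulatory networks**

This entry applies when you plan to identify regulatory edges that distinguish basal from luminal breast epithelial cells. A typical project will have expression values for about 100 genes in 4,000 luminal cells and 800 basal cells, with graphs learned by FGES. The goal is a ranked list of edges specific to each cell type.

1. **Fit 100 full-size bootstrap samples per cell type.** Single graphs almost always rank differences worse than the better resampling scheme.
2. **For luminal-specific edges, subtract basal edge frequency from luminal edge frequency.** Keep all 4,000 draws per luminal fit. Downsampling seems evenhanded, but at best ties on AUROC in this direction.
3. **For basal-specific edges, fit 100 luminal subsets of 800 cells, drawn without replacement.** Subtract their frequencies from the basal bootstrap frequencies. Here matching equals or improves AUROC, though precision-recall can suffer.
4. **Treat luminal hits as candidates.** Weak shared edges may go undetected in basal cells.
5. **Test both schemes in both directions.** The rule rests on simulations and artificial differences, so real cell types may behave otherwise. Split the luminal data five to one, permute different genes in each part, and score against graphs from the correspondingly permuted full data. Then run realistic simulations at 4,000 and 800 cells.
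6. **Decide from those tests.** Keep steps 2 and 3 if each wins its direction. If one scheme is never worse, adopt it for both lists.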